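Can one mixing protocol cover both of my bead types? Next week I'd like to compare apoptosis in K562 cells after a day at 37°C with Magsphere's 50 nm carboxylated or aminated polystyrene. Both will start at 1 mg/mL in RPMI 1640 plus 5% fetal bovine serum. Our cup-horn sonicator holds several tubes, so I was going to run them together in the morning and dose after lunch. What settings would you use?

Best answer: Put only the carboxylated tube in the cup-horn. Use 30 W for 2 minutes at room temperature, alternating 20 seconds on with 20 seconds off. Those beads stay mostly single and change little over a day.

Magsphere's 50 nm aminated beads aggregate straight away when cup-horn sonicated in your medium, for reasons that remain unresolved. Running the tubes together would give one set of cells clumps and the other single beads, and you could mistake the consequences for a direct effect of the amine surface.

Vortexing alone keeps the aminated beads mostly single, apart from some pairs and triplets. On dynamic light scattering, expect a polydispersity index, which expresses how varied the sizes are, of around 0.2. Confirm that most are single by electron microscopy.

Change your schedule too. Over 24 hours at 37°C, even the vortexed beads form aggregates, mostly smaller than 100 nm, so size them again at the end and report that with your apoptosis results. Make up the aminated tube after lunch, vortex it, and dose at once.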